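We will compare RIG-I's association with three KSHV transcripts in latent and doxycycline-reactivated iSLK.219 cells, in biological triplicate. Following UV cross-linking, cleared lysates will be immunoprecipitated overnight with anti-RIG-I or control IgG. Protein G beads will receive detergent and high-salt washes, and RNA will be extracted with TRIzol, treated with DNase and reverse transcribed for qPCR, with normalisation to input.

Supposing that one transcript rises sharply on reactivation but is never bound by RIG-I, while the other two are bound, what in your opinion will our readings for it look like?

The unbound transcript should rise sharply in the input but show no enrichment over IgG. Its recovery should be a small percentage of input with either antibody, giving an anti-RIG-I to IgG ratio near one, while the two bound transcripts stand clearly above their IgG controls.

Its raw signal in the immunoprecipitates will probably increase on reactivation, because a little of any abundant RNA stays on the beads. That increase should appear with both antibodies and roughly track the input. A hundredfold induction, for example, could bring all three Ct values forward by roughly six or seven cycles while leaving percentage recovery unchanged. In latent cells, the bead samples may be too close to the detection limit to give a meaningful ratio.

Reactivation also amplifies the viral genome, so could carried-over DNA pass for bound RNA? It would have to survive the detergent and high-salt washes, escape the TRIzol separation, which leaves most DNA outside the aqueous phase, and then resist DNase. Together these steps should leave very little. To create false enrichment, that remnant would also have to favour the anti-RIG-I beads over the IgG beads, and there is little reason to expect this after such washing. DNA is therefore unlikely to alter the result.

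Across the triplicates, you should see a strongly induced transcript recovered at background level, and the design should distinguish it from the two real ligands.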